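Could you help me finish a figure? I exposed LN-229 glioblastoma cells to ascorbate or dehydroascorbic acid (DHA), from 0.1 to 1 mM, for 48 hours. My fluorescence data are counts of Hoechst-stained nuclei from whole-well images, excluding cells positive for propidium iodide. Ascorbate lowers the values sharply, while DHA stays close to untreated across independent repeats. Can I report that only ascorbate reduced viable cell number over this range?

Yes, you can. A flat DHA curve needs a second readout when it comes from total esterase activity, as in the 4-methylumbelliferyl heptanoate assay, because a change in activity per cell could conceal missing cells. Your values come from counting individual nuclei, so that ambiguity does not arise.

Divide each live-cell count by the mean untreated count, multiply by 100, and plot against dose with confidence intervals from your independent repeats. Report that ascorbate reduced viable cell number, while DHA caused no detectable reduction up to 1 mM at 48 hours.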